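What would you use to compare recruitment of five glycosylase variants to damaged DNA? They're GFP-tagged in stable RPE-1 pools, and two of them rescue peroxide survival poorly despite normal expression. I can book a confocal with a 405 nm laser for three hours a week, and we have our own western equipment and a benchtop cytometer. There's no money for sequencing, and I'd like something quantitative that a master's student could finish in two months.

I'd use 405 nm microirradiation, which gives recruitment amplitude and kinetics directly from your GFP pools.

- Find the lowest power that reliably recruits wild type, then keep it fixed. Skip Hoechst and BrdU, which favor strand breaks.
- Image at 37°C every two to five seconds for three minutes, including prebleach frames.
- Collect about 30 similarly bright nuclei per variant over three sessions, with wild type each time and a GFP-only control. Targeting several nuclei per field should fit this into six weeks.
- In Fiji, measure background-subtracted stripe intensity relative to the whole nucleus, comparing peak, half-time and retention.

If recruitment is weak, try potassium bromate treatment, detergent pre-extraction and cytometry for retained GFP. Should the two poor rescuers recruit normally, test catalysis with an oligonucleotide cleavage assay.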